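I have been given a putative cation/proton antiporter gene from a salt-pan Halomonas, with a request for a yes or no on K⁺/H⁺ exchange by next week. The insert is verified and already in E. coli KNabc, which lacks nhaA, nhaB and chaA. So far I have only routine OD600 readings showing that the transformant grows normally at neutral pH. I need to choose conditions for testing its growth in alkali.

My instinct is to use the usual broth with 87 mM KCl, but added potassium lets the host itself grow at pH 8.0. Going to 8.5 would stop the empty vector and might stop a real positive too. So I will leave out KCl, hold pH 8.0 and read at 24 hours. The broth ingredients carry enough potassium.

Per litre, I need 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid, titrated with Tris base, with no NaCl, KOH or NaOH either. I will preculture without KCl at pH 7.0 to OD600 1.0, inoculate at 1% and incubate at 37 °C. An overnight reading could miss slow rescue.

The run counts only if everything grows at pH 7.0, a known K⁺/H⁺ antiporter grows at 8.0, and both the empty vector and a Na⁺(Li⁺)-only antiporter fail there. Otherwise I will find the mildest separating pH between 7.5 and 8.5.

Evidence for these conditions is thin, so a negative gets retested with 87 mM KCl, and a positive needs acridine orange dequenching in everted vesicles.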